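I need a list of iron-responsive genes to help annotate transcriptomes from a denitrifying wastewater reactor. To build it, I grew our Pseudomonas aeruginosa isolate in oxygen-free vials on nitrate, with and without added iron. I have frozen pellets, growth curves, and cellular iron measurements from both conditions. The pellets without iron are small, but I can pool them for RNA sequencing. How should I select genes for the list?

First establish that your reference cells are responding. During nitrate respiration, omitting iron nearly stops growth while barely inducing PrrF or pvdS. Small pellets and low cellular iron therefore prove no response, and your list could mostly describe arrest.

Check PrrF by RT-qPCR before sequencing, since results differ among labs. If it is flat, rebuild the comparison with calprotectin, an Fe(II)-binding protein that permits growth and strongly induces both transcripts.

1. Prepare anoxic, metal-replete defined medium with 10 mM nitrate, 5 µM Fe(II), and 1 mM calcium for tight binding.
2. Inoculate replete precultures at OD600 0.05 with 0, 10, or 20 µM calprotectin, matching buffer volumes.
3. Sample after about 8 hours at 37°C. Choose the lowest dose that induces PrrF while viable counts rise.
4. Confirm feoB and phuR induction, and raised nirS relative to aerobic cells.
5. Sequence that condition against the buffer control, and select genes that change consistently across replicates.

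Treat these genes as candidates. Calprotectin also binds zinc, manganese, and nickel, so inspect znuA and mntH2 before crediting iron.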